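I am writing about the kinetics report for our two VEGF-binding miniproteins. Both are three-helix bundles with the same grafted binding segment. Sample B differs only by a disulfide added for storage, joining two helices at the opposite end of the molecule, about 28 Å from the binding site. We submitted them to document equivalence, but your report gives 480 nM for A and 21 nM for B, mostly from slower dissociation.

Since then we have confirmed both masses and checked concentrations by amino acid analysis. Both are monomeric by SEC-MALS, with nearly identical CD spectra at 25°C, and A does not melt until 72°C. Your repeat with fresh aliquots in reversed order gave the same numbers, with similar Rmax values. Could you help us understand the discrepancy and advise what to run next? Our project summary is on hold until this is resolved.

The difference is most likely real, and B is the better binder. Your checks exclude the usual concentration, aggregation and run-order problems, and 23-fold corresponds to only about 1.9 kcal/mol.

Helices are stiff, so tying their far ends can alter packing or register 28 Å away, holding the binding segment in a geometry that makes a longer-lived complex. CD would miss this, and A's high melting temperature does not exclude it, because a fully folded bundle can still have shifted or splayed helices. The cysteine substitutions themselves could also alter packing. Less likely, given your SEC-MALS and Rmax results, is trace B dimer binding avidly to VEGF.

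I would run these in order:

1. Reduce and alkylate B, confirm by mass, and measure it beside A and untreated B. Remove the reductant first, because VEGF depends on its own disulfides. A shift toward 480 nM implicates the crosslink.
2. Measure both by solution competition or ITC, using freshly isolated monomer. A persisting gap excludes surface effects. If it disappears, use the solution values.
3. Test B with both cysteines changed to alanine, which checks the first result without bulky alkyl groups. If it stays tight, the substitutions are responsible.
4. If you need the mechanism, compare A and B by hydrogen exchange or NMR.

Your summary can go ahead now, stating that the two are not equivalent: B binds about 23-fold more tightly in this assay, mainly through slower dissociation, with the mechanism under investigation.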